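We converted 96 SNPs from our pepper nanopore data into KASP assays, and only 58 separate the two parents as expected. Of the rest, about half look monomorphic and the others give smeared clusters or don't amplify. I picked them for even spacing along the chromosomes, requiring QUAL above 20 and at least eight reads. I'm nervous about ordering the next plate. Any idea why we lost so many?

My best bet is that many assays landed in repeats. Pepper is roughly 80% repetitive, and a long read can map uniquely where a short KASP primer cannot. Amplifying several copies gives smeared or apparently monomorphic clusters, and your filters didn't test for that.

Next come false SNPs, since eight reads and QUAL 20 can admit nanopore errors, especially near homopolymers. A missing call in one parent may also have been treated as reference. Both would give clean monomorphic results. False SNPs can also arise when reads from sequence missing in the reference land on a related repeat, even at mapping quality 60. Third, variants under the primers can cause weak or failed amplification. With 58 working, your DNA and cycling are probably fine.

Before ordering, BLAST about 50 bases either side of all 96 SNPs against the genome, and view both parents in IGV. Multiple hits, excess depth or heterozygous calls in an inbred point to repeats. Dense SNP clusters on clipped reads suggest mismapping even with a single hit, since BLAST can't find copies the reference lacks. Support from only one strand, or thin coverage in either parent, points to a bad call. Nearby variants point to primer trouble. If that's inconclusive, Sanger sequence six to eight monomorphic sites in both parents to separate false SNPs from failed assays.

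For the next plate, require unique flanks and opposite homozygous genotypes, with at least 10 to 15 reads per parent, 90% allele agreement and support on both strands. Exclude sites above about 1.5 times median depth, in dense SNP clusters, beside homopolymers or with variants under the primers, and favor 40 to 60% GC. Apply spacing last, choosing the best candidate in each window. If too few survive, 15x Illumina on both parents will supply independently confirmed SNPs.

Try those filters on your existing 96 first: they should reject most failures and keep most successes. Then order 24 to fill your largest gaps, and test them with an F1 or an equal parental DNA mix to check that heterozygotes separate too.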